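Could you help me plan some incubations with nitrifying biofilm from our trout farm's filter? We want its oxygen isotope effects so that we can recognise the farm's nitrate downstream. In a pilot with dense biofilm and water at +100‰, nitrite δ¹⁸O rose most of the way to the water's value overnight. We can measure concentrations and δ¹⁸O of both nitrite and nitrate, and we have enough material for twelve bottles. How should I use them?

Most people would split the bottles between ordinary and strongly labelled water and fit everything together. Your overnight rise makes that unsafe, because it signals rapid oxygen exchange between nitrite and water. The label magnifies any error in modelling that exchange, and a joint fit blends the error into your isotope effects.

Instead, run triplicates in unlabelled, +25, +55 and +110‰ water, spreading each biofilm batch across all four.

In your mass balance, let exchange change nitrite δ¹⁸O at k(δwater + εeq − δnitrite). Fix εeq at the abiotic equilibrium value for your temperature, and make k the rate in sterile controls plus a fitted biological rate. Describe new nitrate as ⅔δnitrite + ⅓δwater − E.

Most importantly, fit each bottle alone and plot every parameter against water δ¹⁸O. Include E, the combined oxidation and water incorporation effect, which can be precise yet biased. Real isotope effects do not depend on the label, so pool only if the plots are flat.

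If they slope, refit at several fixed, common values of k, and report surviving drift as model uncertainty. For the river, favour the unlabelled estimates, although they are not proven unbiased, and test your conclusions across the full range.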